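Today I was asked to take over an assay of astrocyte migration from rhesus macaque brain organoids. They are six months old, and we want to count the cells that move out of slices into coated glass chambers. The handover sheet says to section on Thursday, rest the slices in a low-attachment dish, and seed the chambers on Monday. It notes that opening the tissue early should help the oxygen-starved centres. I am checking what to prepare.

The gap between Thursday and Monday catches my eye. Four days adrift may be enough to stop slices adhering, and astrocytes need that contact to crawl out. Saving the centres is not worth the risk, as dead cores mostly detach and leave a usable living band.

I will leave the organoids uncut until Monday, section that morning, rest the slices for 1–3 hours, and seed them, hollow ones included. This timing rests on limited observations, so I will also cut one spare on Thursday to see whether macaque tissue minds the wait.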